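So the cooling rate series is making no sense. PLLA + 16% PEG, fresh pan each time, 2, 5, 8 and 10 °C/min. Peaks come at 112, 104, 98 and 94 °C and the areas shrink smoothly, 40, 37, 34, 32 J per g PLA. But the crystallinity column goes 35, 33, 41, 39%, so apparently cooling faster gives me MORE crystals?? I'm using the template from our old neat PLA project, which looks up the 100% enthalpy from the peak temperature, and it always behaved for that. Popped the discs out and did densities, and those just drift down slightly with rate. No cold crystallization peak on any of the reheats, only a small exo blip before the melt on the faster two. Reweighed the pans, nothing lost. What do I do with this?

The jump almost certainly comes from your template. Dividing area by crystallinity shows it using about 113 J/g for the slower pair and 82 J/g for the faster pair, probably switching from α to α′ near 100 °C. With this much PEG, α can form below that, so all four are probably α after cooling.

- Recalculate with the α reference, 45.7 + 0.74T − 0.0011T² J/g, with T in °C. Your peak temperatures give about 35, 33, 32 and 30%, falling like your densities.
- State that reference and the α assumption. Report the measured enthalpies too, since the percentages depend on both.
- To confirm the form, run WAXS on the 2 and 10 °C/min samples, cooled afresh without reheating. The blip probably comes from a little α′ that grows during reheating, too gradually to give a cold crystallization peak, then converts to α. It doesn't justify switching the cooling reference.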